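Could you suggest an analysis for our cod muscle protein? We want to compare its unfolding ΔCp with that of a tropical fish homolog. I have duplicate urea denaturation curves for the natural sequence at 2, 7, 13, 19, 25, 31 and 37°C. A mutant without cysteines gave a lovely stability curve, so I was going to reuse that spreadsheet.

First withhold the 2 and 7°C values and see whether the rest predict them. Use ΔG = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], in kelvin, with Ts the stability maximum and ΔHs the enthalpy there. Apparent ΔG can flatten in the cold, biasing ΔCp low, even when a cysteine-free mutant behaves. That is established for E. coli RNase H, but yours needs checking. Drop and report cold points that deviate systematically beyond replicate and prediction error, raising the cutoff until ΔCp settles. Keep them if they agree.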